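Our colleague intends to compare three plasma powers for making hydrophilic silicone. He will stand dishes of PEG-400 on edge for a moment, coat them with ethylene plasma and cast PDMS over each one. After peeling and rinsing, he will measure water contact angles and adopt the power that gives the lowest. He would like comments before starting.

A hurried comparison could blame the power for a draining failure. Momentary draining can leave PEG above roughly 50 μm, where skins stay incomplete and castings remain hydrophobic.

He should slope the dishes face down under vacuum for an hour, then confirm by weight that no more than 30 μm (3.4 mg/cm²) is left. Followed by about 200 nm of ethylene plasma polymer between argon exposures, this gives strong wetting, although the reason draining helps is undecided. I recommend making that batch before varying the power at all.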